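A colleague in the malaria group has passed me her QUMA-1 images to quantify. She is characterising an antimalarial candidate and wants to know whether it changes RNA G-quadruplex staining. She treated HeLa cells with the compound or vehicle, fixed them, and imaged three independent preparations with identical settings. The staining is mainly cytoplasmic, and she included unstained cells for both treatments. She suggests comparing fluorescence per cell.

Is there any reason to doubt that this signal is RNA? There would be if she had imaged fixed P. falciparum, because much of the staining there appears to be nuclear DNA, and whole-parasite values need nuclease controls before interpretation. But these are HeLa cells. QUMA-1 is RNA-selective in human cells, and her cytoplasmic pattern fits that. The drug's intended use does not bring the parasite problem into these images, so I will follow her suggestion.

I'll outline the cells with one set of rules for both groups, check for saturated pixels, and measure intensity per cell. From each value I'll subtract the background of the matching unstained cells, which also accounts for any fluorescence from the compound itself. Then I'll summarise each preparation and compare treated with vehicle, counting the three preparations as my replicates.

I can report the outcome as relative RNA G-quadruplex staining in fixed HeLa cells, with an effect size and its uncertainty. The images she has given me are enough for that.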